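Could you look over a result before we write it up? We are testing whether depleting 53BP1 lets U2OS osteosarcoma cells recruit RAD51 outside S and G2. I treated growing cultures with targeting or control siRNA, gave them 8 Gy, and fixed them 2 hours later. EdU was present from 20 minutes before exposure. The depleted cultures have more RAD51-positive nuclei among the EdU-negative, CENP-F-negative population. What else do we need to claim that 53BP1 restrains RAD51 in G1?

The standard approach is to gate on those two markers, but they cannot establish a cell's phase at irradiation. A cell hit in G2 or mitosis takes up no EdU, and if it divides, both damaged daughters enter your gate. If depletion simply lets more cells past the G2 checkpoint, you could get this same picture.

The deciding experiment is to stop division. For each siRNA, prepare sham and irradiated dishes with either nocodazole or vehicle, present from 1 hour before exposure through fixation, including any medium change. Titrate first around 50 ng/mL, choosing the lowest dose at which shams collect mitoses but show no anaphases or telophases.

Keep your gate, and also reject mitotic and 4N cells, since cells slipping out of arrest can mimic G1. Count about 200 nuclei per set in three independent runs, then calculate irradiated minus matching sham. Verify that nocodazole spares RAD51 foci in S/G2, and stain RPA for evidence of resection.

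If the knockdown's excess survives the block, your recruitment claim is supported. If it disappears, division probably supplied it. A reduced excess points to both sources.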